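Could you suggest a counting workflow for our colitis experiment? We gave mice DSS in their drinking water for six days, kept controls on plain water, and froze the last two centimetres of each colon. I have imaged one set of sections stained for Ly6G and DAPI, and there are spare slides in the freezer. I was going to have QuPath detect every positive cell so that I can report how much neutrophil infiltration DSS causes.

Restain the spare slides before counting. Distal colonocytes strongly express Ly6G RNA and protein even in healthy mice, although proximal epithelium has little or none. Many of your detections could therefore be epithelial, and neither an isotype control nor a higher threshold corrects for real expression.

1. Stain for neutrophil elastase, EpCAM and DAPI, trying the panel first on healthy proximal, healthy distal and inflamed tissue.
2. Choose sections taken at the same distance from the anus.
3. Have QuPath classify epithelium first, then count only EpCAM-negative, elastase-positive cells. Inspect some for ring-shaped or lobed nuclei.
4. Score crypt abscesses and intraepithelial neutrophils by hand, because adjacent signals overlap.
5. Divide each mouse's total by the length of muscularis mucosae examined, since oedema inflates area.

Your water controls should come out near zero. If you see continuous rows of detections along the surface, revisit the epithelial classification.

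This workflow has not been benchmarked, and the expression evidence comes mainly from a few female BALB/c mice. Include Ly6G in the pilot to see the pattern with your own strain and antibody.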